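Researchers testing a bacterial small RNA usually assume that mutating it breaks one contact, which a matching change in its messenger should repair. Sometimes the same bases serve two sites. Both contacts are then lost, only one is repaired, and genuine pairing can fail the test.

Wherever a part has two uses, altering it can do more damage than the interpretation allows for.

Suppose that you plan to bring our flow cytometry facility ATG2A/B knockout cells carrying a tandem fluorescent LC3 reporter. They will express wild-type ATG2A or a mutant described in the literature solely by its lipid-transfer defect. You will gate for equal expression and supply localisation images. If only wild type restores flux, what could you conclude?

Your mutated residues, like those bases, may have two uses: moving lipid and keeping membranes joined. Our instruments would register either loss as low flux, so reading it all as lost transfer could overstate that activity's role.

Preliminary in vitro evidence suggests that several such ATG2A mutants are also defective in tethering. Gating and images cannot show that yours engages both membranes.

To claim a requirement for transfer, first show that your exact mutant captures liposomes as well as wild type, over a protein titration with a no-protein control. Otherwise, we recommend this wording: "The mutated residues are needed for a function beyond targeting. This may be lipid transfer, but impaired tethering has not been excluded."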